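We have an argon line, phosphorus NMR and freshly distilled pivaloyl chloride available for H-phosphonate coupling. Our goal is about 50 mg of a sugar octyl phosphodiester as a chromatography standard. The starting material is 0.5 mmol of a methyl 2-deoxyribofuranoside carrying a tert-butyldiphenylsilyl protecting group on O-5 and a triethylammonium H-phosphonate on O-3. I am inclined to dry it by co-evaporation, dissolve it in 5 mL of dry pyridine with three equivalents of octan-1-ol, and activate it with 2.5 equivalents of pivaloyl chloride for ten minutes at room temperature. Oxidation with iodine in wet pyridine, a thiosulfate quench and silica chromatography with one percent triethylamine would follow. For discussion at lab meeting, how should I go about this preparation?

Pivaloyl chloride converts the H-phosphonate into a mixed anhydride, so our first concern is what the excess does. Without an alcohol present, further activation can give a bis-acyl phosphite and eventually a triester. Here, though, octanol is already in the flask at 0.3 M against 0.1 M substrate, so it should trap the anhydride as it forms. Acylation of the resulting diester at phosphorus is much slower than coupling, and ten minutes gives it little opportunity.

The acid chloride could also consume octanol as its pivalate. However, activation and attack at phosphorus outrun reaction at that hindered carbonyl. Even if all 1.5 spare equivalents reacted that way, we would still have 1.5 equivalents of alcohol for coupling. The ester and leftover octanol will both elute well ahead of a charged phosphodiester.

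Next we should consider whether the molecule survives, since 2-deoxyfuranosides are acid sensitive and H-phosphonate diesters hydrolyze in aqueous base. Five milliliters of pyridine is about 62 mmol against 1.25 mmol of acid chloride, which leaves ample base for the acid from both coupling and oxidation. Triethylamine then protects the glycoside on silica. Iodine in wet pyridine oxidizes the diester much faster than water cleaves it, the resulting phosphate anion is robust, and the silyl ether tolerates all of these conditions.

That leaves recovery, because a phosphate salt might be lost into the thiosulfate wash. With both an octyl chain and a tert-butyldiphenylsilyl group, ours should strongly favor an organic phase such as dichloromethane. The protected triethylammonium salt weighs about 680 g/mol, so 0.5 mmol corresponds to roughly 340 mg. We therefore need only a 15 percent yield and can afford to keep just the cleanest fractions, even if the column tails.

We should run the preparation as you have described it. None of these risks is substantial under your conditions, and it is very likely to give comfortably more than 50 mg of the standard.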